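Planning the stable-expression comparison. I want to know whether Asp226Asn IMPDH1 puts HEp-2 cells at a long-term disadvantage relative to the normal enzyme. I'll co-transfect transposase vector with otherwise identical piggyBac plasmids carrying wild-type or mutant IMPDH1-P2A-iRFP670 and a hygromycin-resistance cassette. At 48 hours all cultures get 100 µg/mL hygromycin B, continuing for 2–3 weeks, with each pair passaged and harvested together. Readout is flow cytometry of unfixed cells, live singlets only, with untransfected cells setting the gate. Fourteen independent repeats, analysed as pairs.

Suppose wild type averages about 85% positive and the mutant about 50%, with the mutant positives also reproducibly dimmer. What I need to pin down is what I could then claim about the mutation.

I'll picture a cell that has just taken up these plasmids. For two days it makes IMPDH1 and iRFP670 from one transcript, and then hygromycin arrives. If it has integrated a working resistance cassette, it inactivates the drug and keeps dividing. If its IMPDH1 is burdensome, it gradually loses ground to neighbours that express little or have silenced that transcript while keeping resistance. Two to three weeks allows roughly ten to twenty divisions, enough for a modest cost to reshape the population.

Could the antibiotic itself create the difference? Both arms get the same dose and resistance cassette, and the main killing falls on cells without that cassette. The mutation would have to make resistant cells specifically sensitive to hygromycin, enough to shift the odds of being positive nearly sixfold. I see no good route from altered IMPDH1 nucleotide regulation to an effect that large with no underlying burden. Shared stress might adjust the size of the gap, but it is unlikely to be its source.

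Then I consider harvest. The cell is detached, washed and left waiting, which could change its nucleotide pools and IMPDH filaments within minutes. But I am measuring a stable, separate fluorescent protein accumulated over much longer, and the pairs wait together. Gating out dead cells also leaves the population I want, namely those that persisted.

With that result across fourteen pairs, I would claim that sustained Asp226Asn IMPDH1 expression puts HEp-2 cells at a disadvantage relative to wild-type expression under these culture conditions. Fewer positives and dimmer positives together fit selection against higher expressers. I would not call the 35-point gap a death rate, since slower division, death and enrichment of silenced cells can all produce it. The claim concerns introduced IMPDH1 in HEp-2 cells, and leaves the molecular mechanism and the behaviour of photoreceptors open.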